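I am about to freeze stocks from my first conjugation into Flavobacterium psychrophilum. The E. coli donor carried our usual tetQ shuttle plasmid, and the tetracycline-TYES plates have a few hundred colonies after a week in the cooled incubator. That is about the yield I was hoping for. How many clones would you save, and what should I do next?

Don't label any as transconjugants yet. Unmodified recipients can give that same yield on tetracycline-TYES within 6–7 days, so your plates do not demonstrate transfer.

Swap tetQ for the gentamicin marker aac(6′)-aph(2″), and repeat with 10 µg/mL gentamicin. Include a matched mating whose donor has no plasmid. Look daily, expecting real colonies at 3–4 days and none in the control. That control matters because this advice rests on a single strain. Pick while it is clear, restreak, and freeze a few clones from which you can extract the plasmid.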